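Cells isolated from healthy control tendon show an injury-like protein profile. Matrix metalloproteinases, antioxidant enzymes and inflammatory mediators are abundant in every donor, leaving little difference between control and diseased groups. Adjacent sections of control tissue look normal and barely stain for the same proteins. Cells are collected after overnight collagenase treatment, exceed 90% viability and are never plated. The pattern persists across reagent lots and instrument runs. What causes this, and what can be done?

The likeliest cause is the overnight digestion itself. Hours at 37°C, with loss of matrix tension and exposure to matrix fragments and endotoxin in crude collagenase, give living tenocytes time to mount an injury response. Both groups respond, masking the disease difference. The quiet control sections support this, and high viability doesn't exclude it.

To confirm, split one control tendon, freezing part immediately and digesting the rest for 1, 3 and 16 hours. Blot for a few of your hits, such as MMP1, MMP3 or SOD2. A rise with time points to induction. High, flat levels in all digests suggest selective cell recovery or enrichment relative to whole tissue.

The cleanest solution is to skip isolation. Cryopulverize snap-frozen tendon, extract in 4% SDS and clean up by SP3 or S-Trap. Collagen will limit depth, so fractionate the peptides or laser capture cell-rich regions.

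If you need cells but not alive, try fixing before digestion so they cannot respond: 0.1% paraformaldehyde on fresh fragments for 2 hours at 4°C, then a PBS wash. Cartilage fixed this lightly still releases cells suitable for deep proteomics. Tendon may differ, so first compare yield and your hits in halves fixed before and after digestion.

If you need live cells or fixation fails, mince finely and try one to two hours with purified, low-endotoxin enzyme such as Liberase, then wash cold and use or lyse immediately, accepting a lower yield. Transcription or translation inhibitors can limit induction but introduce their own effects and don't stop signaling or degradation, while cold-active protease may release too few cells from tendon.

Process both groups identically and validate hits on sections. The existing data cannot establish that the groups are alike in vivo.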